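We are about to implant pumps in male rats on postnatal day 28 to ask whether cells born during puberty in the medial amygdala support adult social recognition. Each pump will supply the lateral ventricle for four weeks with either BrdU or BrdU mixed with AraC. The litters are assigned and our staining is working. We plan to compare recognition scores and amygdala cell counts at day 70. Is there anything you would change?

Yes, change the labeling route and test AraC first. Ventricular delivery appears to miss the medial amygdala with both drugs, although the evidence is qualitative. Give both groups daily intraperitoneal BrdU throughout infusion, and pilot pumps containing only AraC or vehicle. Calculate 1 − (mean AraC count ÷ mean vehicle count) for the amygdala and a periventricular control region. Proceed if both show suppression. If only the control does, consider local infusion and validate it. Without demonstrated amygdala suppression, normal recognition tells you nothing about those cells.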